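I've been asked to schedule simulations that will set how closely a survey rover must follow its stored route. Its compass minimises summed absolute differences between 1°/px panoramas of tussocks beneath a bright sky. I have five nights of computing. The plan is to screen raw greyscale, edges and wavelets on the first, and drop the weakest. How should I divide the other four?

Everything later rests on an elimination round in which only some entrants shed an overpowering background. Such a round can reward incidental tidying and throw out a method that would be excellent with equal treatment.

Edges and wavelet details lose uniform sky automatically. Greyscale doesn't, so its match is probably ruled by nearby outlines that move as the rover drifts. I'd be likely to discard pixels and spend four nights without my simplest good option.

Bright sky makes raw greyscale an unfair baseline. With the sky zeroed, pixels can equal edges and outdo wavelets at this resolution. On night one I'll add that version, masking both stored and current views and checking that sky-to-terrain contrast falls. It stays in for all four remaining nights, covering displacement, pitch, roll and obstruction, and another encoding replaces it only by beating it.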